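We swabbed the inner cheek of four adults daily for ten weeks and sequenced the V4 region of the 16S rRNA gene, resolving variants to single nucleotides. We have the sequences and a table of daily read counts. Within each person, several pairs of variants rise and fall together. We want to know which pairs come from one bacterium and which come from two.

Start with how reads arise. Suppose strain s has n_s(t) cells on day t, each carrying a_s copies of variant A and b_s copies of B. With equal recovery and amplification, depth cancels and the ratio of expected reads is

R(t) = Σ a_s n_s(t) / Σ b_s n_s(t).

One strain carrying both variants gives R = a/b, a constant blurred by counting noise that is independent between days.

Two organisms carrying one variant each give R = a_1 n_1 / (b_2 n_2). If habitat or dependence holds n_1/n_2 steady, this is equally flat.

Two strains carrying both variants, say at 3:1 and 1:3, let R wander between 3 and 1/3 as their shares slowly change. Residuals are autocorrelated although every cell contains both.

The ratio therefore cannot tell us whether a_s and b_s are both positive in any strain. Genomes show this directly, which gives the procedure.

1. Nominate pairs that correlate within a person in both counts and proportions, since depth and normalization can each create correlation.
2. Classify both sequences against a curated oral reference and calculate their mutual identity.
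3. BLAST both against whole genomes of the assigned taxa and close relatives, recording each variant's best full-length match per genome. This step decides the matter.
4. Merge tightly covarying variants that match exactly at separate loci in one genome. Drift may mean several strains contribute.
5. Separate variants that each match their own taxon closely and the other's genomes poorly, however flat R is. Copies within a genome usually differ by about 1% or less.
6. If no genome holds both of two close variants, report counts both ways, since drafts collapse copies and the resident strain may be unsequenced.

Check merges by comparing R with the genome's copy ratio and looking for days when one variant is abundant alone. Error rates are unknown, and a reference only shows that sharing is possible, so sequence the person's own isolates for critical pairs.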